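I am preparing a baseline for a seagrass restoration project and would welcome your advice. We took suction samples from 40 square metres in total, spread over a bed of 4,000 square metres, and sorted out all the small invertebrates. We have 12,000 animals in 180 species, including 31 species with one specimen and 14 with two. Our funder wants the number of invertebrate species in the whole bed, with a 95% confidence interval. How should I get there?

You can extrapolate with a logseries, but take most care over the variance. Fisher's familiar expression approaches α ln 2 and, evaluated for the whole bed, overlooks the fact that you sampled a hundredth of it. At that fraction, expect the true standard error to be three to five times as large.

1. Work from the raw figures: s = 180 species, n = 12,000 animals, a = 40 and A = 4,000 square metres.

2. Check the model. Singletons should outnumber doubletons by about two to one, as yours do. Follow up with a chi-squared test on the abundance classes.

3. Solve s = α ln(1 + n/α) numerically, which yields α ≈ 30. Then ω = aα/n ≈ 0.1, and the estimated total is S = α ln(1 + A/ω) ≈ 318.

4. Calculate the uncertainty. Define U = S − s = 138, x = a/(a + ω) and X = A/(A + ω), and evaluate:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Chance variation in the number of missed species contributes 138, and parameter uncertainty adds about 127. The standard error is about 16.3, where Fisher's expression would give 4.6. Taking S ± 1.96 standard errors gives 286 to 350 species.

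5. Verify this by simulation. The detection probability is p = ln(1 + a/ω)/ln(1 + A/ω), about 0.57. Repeatedly draw a species count from Binomial(318, p), assign each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The estimates should have a standard deviation near 16, and about 95% of the intervals should contain 318. Avoid using nonparametric richness estimators as a check, because they provide only lower bounds.

6. Present the result as conditional on the model. If abundances are really lognormal or geometric, the estimate could be much too high. Patchiness is not included, and a good local fit does not establish the pattern across the bed. The approach has field support only for doubling the sampled area, whereas you are multiplying it by 100.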